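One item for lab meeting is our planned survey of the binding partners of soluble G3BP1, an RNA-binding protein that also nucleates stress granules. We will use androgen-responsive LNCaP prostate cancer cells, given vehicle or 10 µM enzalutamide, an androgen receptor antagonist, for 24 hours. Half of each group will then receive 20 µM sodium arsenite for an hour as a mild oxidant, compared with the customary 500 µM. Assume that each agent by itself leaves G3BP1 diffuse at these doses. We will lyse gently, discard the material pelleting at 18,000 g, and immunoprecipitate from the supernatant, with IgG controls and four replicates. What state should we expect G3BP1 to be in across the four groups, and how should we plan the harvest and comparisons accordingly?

The simple expectation is diffuse G3BP1 in all four groups, since neither agent condenses it alone. That inference requires the two stresses not to add up. Granule assembly, however, behaves like a threshold process: as translation initiation falls, ribosome-free mRNA accumulates until G3BP1 condenses on it. A cell well short of that threshold and a cell just beneath it both look diffuse.

There is reason to think enzalutamide moves LNCaP cells closer. As background knowledge of this line, androgen signalling supports its mTOR activity, protein synthesis and metabolism. A day of blockade could therefore leave little reserve against the eIF2α phosphorylation caused by arsenite. Reduced translation might instead protect the cells by shrinking the pool of mRNA released from polysomes, but nothing stated supports relying on that.

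The consequence lies in the spin. Stress granule cores can survive gentle lysis and sediment at about 18,000 g. If they form only with both agents, that group's supernatant will contain the leftover G3BP1, and partners that accompanied the rest into the pellet will appear to have dissociated. This is the same pattern that a true combination-specific remodelling of soluble complexes would give. IgG controls measure nonspecific binding, four replicates would reproduce the loss, and normalizing to recovered bait cannot correct for selective removal of certain complexes. Cell death could also remove partners, but substantial killing is less plausible after so brief and mild an exposure.

The working prediction is diffuse G3BP1 with vehicle and each single agent, and granules in an appreciable fraction of doubly treated cells. This seems more likely than not, although the doses cannot establish it. Before the full harvest, all four groups should be stained for G3BP1 and a second granule marker at the intended endpoint. At harvest, the pellets should be kept and analysed alongside matched total lysates and supernatants for bait and candidate partners. The comparison can then proceed as a two-by-two design, with a combination-specific loss read as altered soluble binding only where movement into the pellet does not explain it.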